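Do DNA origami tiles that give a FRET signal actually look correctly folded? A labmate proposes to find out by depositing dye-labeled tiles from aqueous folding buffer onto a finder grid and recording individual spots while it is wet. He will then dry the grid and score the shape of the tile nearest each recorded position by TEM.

Taking the nearest tile on trust could credit a signal to the wrong structure. GFP-labeled bacterial cellulose nanocrystals shift when dried from water, and 1% gelatin makes them matchable. Origami might follow suit. Weak attachment probably underlies the movement, but counting matches settles the choice whatever the mechanism.

He should prepare identical grids with and without 1% gelatin, warming both mixtures equally at a temperature the tiles tolerate. He should map about 20 spots each, dry, and count tiles remaining in place and unclumped. If gelatin improves that count and folds remain discernible, he should use it.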